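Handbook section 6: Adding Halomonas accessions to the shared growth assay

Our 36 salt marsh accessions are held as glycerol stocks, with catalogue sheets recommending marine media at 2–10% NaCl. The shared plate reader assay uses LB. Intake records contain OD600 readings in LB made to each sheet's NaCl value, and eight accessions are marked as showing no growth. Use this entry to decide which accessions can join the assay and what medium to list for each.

The customary practice is to copy the catalogue NaCl value into LB and label the failures as needing marine minerals. This puts too many strains on special media, because salt requirements depend on the base and are often higher in LB. Expect NaCl alone to recover roughly three quarters of failures listed at 2–5%.

1. **Begin at 8% NaCl, even for accessions listed at low salt.** Use 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, counting salt in any premix. This step matters most, and the recipe suits most strains.
2. Prepare LB with 20 g total NaCl per litre as the fallback, or run it in parallel, because some strains prefer less salt.
3. Use 28 °C or 37 °C, whichever is closer to the recommended or isolation temperature, to limit failures caused by temperature.
4. Preculture in each test medium, and inoculate the original medium to check that the stock is alive. Wait 14 days from frozen stock before recording failure, since overnight checks miss slow starters.
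5. Start replicate curves at OD600 0.05. Blank every medium and salt level separately, since backgrounds differ. Read until stationary phase, usually two to six days, to capture maximum density.
6. Fit ln(OD600) against time over at least two hours of exponential growth. Choose the salt level using this slope and maximum OD600, because similar rates can hide different yields. Test every accession, as 16S relatedness is a poor guide.
7. Subculture each recovered strain in the same medium to confirm sustained growth. Record base and NaCl together, since either alone is incomplete.
8. Keep strains that fail at catalogue, 2% and 8% NaCl in their original medium. List a mineral requirement only when adding that mineral restores growth.

These are starting conditions, and growth may be poorer than in the original medium. The mechanism is unknown. Intermediate salt or magnesium might also work, which you can check in extra wells.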